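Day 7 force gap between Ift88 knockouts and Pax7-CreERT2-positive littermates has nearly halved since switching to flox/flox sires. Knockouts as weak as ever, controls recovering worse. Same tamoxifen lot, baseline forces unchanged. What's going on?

Your controls have most likely become all heterozygotes. A flox/flox sire gives every pup a floxed allele, so every Cre-positive littermate that isn't a knockout is flox/+ and loses one Ift88 copy in its satellite cells after tamoxifen. If the old cross was flox/+ by flox/+, those controls could include +/+ mice. Losing one copy can leave fewer satellite cells ciliated and partly impair regeneration, which fits poorer control recovery with unchanged knockouts and baseline force. The size of that deficit is uncertain, so check that it accounts for your whole drop.

1. Split the old control data by genotype. This is the quickest test and needs no new mice. If the old flox/+ animals resemble today's controls and the +/+ animals recovered better, gene dosage is your answer. Compare within sex, using force relative to baseline or the uninjured leg.

2. If that doesn't explain it, genotype the sires and recent controls for the wild-type, floxed and deleted alleles, preferably from clips taken before tamoxifen. A few misassigned knockouts would drag the mean down, and routine primers can miss an inherited deletion. Reclassify those mice and replace any affected breeders.

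3. If the genotypes are clean, plot recovery by sire and injury date. Clustering by sire suggests genetic background and calls for different males or backcrossing. A step at one date suggests a change in injury batch or operator, which you can check from the damaged area on sections.

For the next cohort, return to flox/+ by flox/+ and compare +/+, flox/+ and flox/flox littermates, all with one Cre copy and all given tamoxifen. Use only +/+ as controls, even if a small heterozygote group isn't significantly different from them. With one heterozygous Cre parent, only one pup in eight will be a knockout and one in eight a Cre-positive +/+ control, so set up extra pairs. Meanwhile, age-matched, treated mice from your Cre stock are a reasonable reference if the background matches.

Keep the recent data, but label the comparison as knockout versus conditional heterozygote and avoid pooling controls across the two breeding schemes.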